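A transposon sitting in a maize chromosome has two ends, and you might expect equal numbers of reads from each. Amplify and sequence them, though, and one may give hundreds while the other gives none, probably because the local sequence affects copying and alignment. Even deep sequencing leaves real insertions one-ended.

Now take a lizard carrying two blood parasites. Primers designed for one, Hepatozoon, can prefer the other, producing a clean trace that conceals the mixed infection. You need a different test to settle it. Both methods have fixed preferences, so more of the same data has the same holes.

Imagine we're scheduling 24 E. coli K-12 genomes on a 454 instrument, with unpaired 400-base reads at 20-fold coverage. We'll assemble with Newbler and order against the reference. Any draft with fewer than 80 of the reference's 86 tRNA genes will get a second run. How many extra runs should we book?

That rule assumes that anything missing was merely undersampled. But our process has preferences too, arising in software this time. Repeats longer than a read break the assembly, and the genes within them are our silent junctions. We'd rerun all 24 genomes, and then fail them again.

What you need to know is that these drafts yield about 46 tRNA genes, at 20-fold or at 50-fold. You might hope that a tandem array would collapse to one copy of each gene, but generally the whole array goes. So do most tRNAs in rRNA operons.

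Book no reruns on that rule. Use roughly 39–53 as a provisional range, and align outliers to the reference first. Judge depth from coverage and contig number: somewhere around 110–150 contigs is ordinary for this pipeline, while twice that suggests thin data.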